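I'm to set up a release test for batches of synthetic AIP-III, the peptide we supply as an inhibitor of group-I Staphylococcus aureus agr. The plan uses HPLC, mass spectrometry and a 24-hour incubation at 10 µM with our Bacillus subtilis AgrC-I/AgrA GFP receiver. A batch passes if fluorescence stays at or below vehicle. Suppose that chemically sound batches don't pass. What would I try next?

Before repurifying anything, I should ask where the pass mark came from. It describes the receptor in its own species, and we're testing it in a borrowed one. A change of host can alter what a ligand does.

Here it does so, though the reason isn't known. AIP-III alone drives this receiver to around 70% of the response to cognate AIP-I, so we'd be rejecting good material. Basal AgrA activity can also hold the whole window to about twofold.

I can't import either the sign or the size of the expected effect from S. aureus. I'll run vehicle, saturating AIP-I, AIP-II and a trusted AIP-III lot beside each batch, expecting AIP-II below vehicle and AIP-III well above it. For release, I'll move to a group-I S. aureus reporter, titrate each batch against AIP-I, and require inhibition comparable to the trusted lot's.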